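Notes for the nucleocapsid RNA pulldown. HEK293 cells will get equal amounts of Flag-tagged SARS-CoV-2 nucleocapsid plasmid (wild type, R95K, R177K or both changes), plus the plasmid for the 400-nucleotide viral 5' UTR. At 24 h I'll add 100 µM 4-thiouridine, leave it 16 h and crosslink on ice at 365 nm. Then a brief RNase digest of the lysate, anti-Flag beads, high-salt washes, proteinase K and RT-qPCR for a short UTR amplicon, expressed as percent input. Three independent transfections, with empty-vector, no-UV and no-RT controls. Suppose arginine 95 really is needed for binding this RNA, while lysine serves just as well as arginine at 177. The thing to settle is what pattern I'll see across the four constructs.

4-Thiouridine is incorporated into new RNA, and 365 nm light links it covalently to protein in direct contact. The brief RNase digest trims the RNA while leaving fragments long enough for a short amplicon, and high salt removes most material that isn't crosslinked. Percent input should therefore track how much UTR each nucleocapsid variant was touching in the cell, while correcting for differences in UTR expression.

Lysine keeps arginine's positive charge but lacks its guanidinium group and hydrogen-bonding geometry. If arginine itself is needed at 95, R95K will lose binding. If lysine serves equally well at 177, R177K will retain it, and adding that change to R95K will neither rescue nor worsen the defect.

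Could unequal protein amounts distort this? All four constructs share a tag, plasmid dose and handling, and these conservative surface substitutions are unlikely to change abundance enough to rearrange the pattern. Nucleocapsid also has other RNA-binding regions, which may leave some residual signal, but all four constructs carry them.

Empty-vector and no-UV samples should define a low background, and no-RT samples should show little plasmid DNA contribution. Across the three transfections, I expect wild type and R177K to give similar, clear enrichment, with R95K and the double mutant both markedly lower and about equal to each other.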